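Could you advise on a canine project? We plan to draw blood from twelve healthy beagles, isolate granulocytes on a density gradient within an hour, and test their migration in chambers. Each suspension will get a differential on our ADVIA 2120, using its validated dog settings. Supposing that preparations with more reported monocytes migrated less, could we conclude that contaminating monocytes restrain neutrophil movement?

Most people would first worry about applying human gates to dog cells, but your canine settings take care of that.

My concern is that you will assign identities after processing, using something that cells can lose. Stress can drain a marker while leaving its owner in place, so the most disturbed cells seem to have vanished. Cultured inner ear hair cells illustrate this: high doses of cisplatin nearly erase their identifying protein, probably by blocking protein synthesis, and cells that are still present get scored as dead.

Your analyser recognises neutrophils partly by peroxidase staining. If your most disturbed preparations both stained weakly and migrated poorly, you could get this correlation without any extra monocytes.

Human neutrophils release myeloperoxidase during even gentle separation, and the ADVIA 120 consequently calls some of them monocytes. For dogs on your instrument this is a suspicion, so compare each suspension's plots with those of the same animal's whole blood. Enzyme loss should move the neutrophil cloud left in the peroxidase plot while leaving the nuclear (baso) pattern unchanged. Use the baso total to load your chambers, count about 400 cells on a stained cytospin from every preparation, and test the correlation using those monocyte fractions.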